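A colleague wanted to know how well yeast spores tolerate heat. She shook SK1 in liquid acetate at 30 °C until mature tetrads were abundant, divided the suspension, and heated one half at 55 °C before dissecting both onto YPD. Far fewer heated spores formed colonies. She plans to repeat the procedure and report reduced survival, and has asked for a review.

A hasty verdict blaming the liquid culture would dismiss a real loss of viability. Shaken acetate can mislead when cells must undergo meiosis near their upper temperature limit, and that is when sporulation on agar should be tried. Her cells finished sporulating at a comfortable 30 °C and met the heat only afterwards. She should continue with her flasks, repeat with at least three independent cultures, and divide the colony-forming fraction of heated spores by that of unheated spores. Her interpretation is sound.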